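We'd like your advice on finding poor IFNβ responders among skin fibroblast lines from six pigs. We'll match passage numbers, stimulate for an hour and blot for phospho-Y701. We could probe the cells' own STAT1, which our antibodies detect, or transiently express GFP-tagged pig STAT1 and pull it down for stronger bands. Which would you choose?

Those stronger bands come from multiplying the molecule you want to observe. Cells don't always keep an oversupplied protein under its usual control, so some of the extra signal may have nothing to do with the stimulus. A poorly responding pig line could then give a convincing tagged band, and you would miss exactly what you are screening for.

Overexpressed STAT1 can acquire Y701 phosphorylation without type I interferon signaling, and a pull-down brings that background along. Evidence is confined to mouse fibroblasts, while some human lines report faithfully, for unknown reasons. For pig cells it is a risk to check.

Choose the cells' own STAT1, and leave them untransfected. Run untreated and treated samples of every line, and compare the fold rise in phospho-Y701 over total STAT1. Should you need the tag later, first test wild-type and IFNAR1-knockout pig cells with and without IFNβ, and require clear wild-type induction with little knockout signal.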